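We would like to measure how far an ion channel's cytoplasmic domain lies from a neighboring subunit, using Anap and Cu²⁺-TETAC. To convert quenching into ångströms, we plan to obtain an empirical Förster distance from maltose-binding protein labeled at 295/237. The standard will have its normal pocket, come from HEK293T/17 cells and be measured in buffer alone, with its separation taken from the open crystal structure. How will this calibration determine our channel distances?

Confirm that maltose increases the standard's quenching before fitting anything, and use W340A if it stays closed.

The reason follows from E = 1/[1 + (r/R₀)⁶]. Obtain E as one minus the ratio of fluorescence fractions remaining with acceptor in the standard and in a cysteine-free control. Rearranging gives

R₀(fit) = r(assumed) × [E/(1 − E)]^(1/6).

Because the true separation sets E,

R₀(fit)/R₀(true) = r(assumed)/r(true).

Every channel distance inherits this factor. The planned standard can read closed and remain unaffected by maltose, even following extensive washing and ion exchange. Closure shortens this pair by about 8 Å, so calling it open inflates every result by 1 + 8/r(closed), with r in ångströms.

One reading cannot expose the error, because the fit absorbs it. Measure with and without saturating maltose, using a spectroscopically calculated R₀, and require a shortening near 8 Å or somewhat below. Keep the normal pocket if it passes.

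For W340A, occupancy is approximately [maltose]/([maltose] + 0.3 mM), reaching 97% at 10 mM. Calibrate that mutant's sugar-free reading against the open structure and its 10 mM reading against the closed one.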